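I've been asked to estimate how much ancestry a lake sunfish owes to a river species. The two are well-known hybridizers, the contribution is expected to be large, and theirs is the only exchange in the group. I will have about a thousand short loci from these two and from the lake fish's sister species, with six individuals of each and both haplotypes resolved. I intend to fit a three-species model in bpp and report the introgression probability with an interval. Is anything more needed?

The trouble I remember with three-species analyses concerns introgression of a few percent inferred from one sequence per species. In Drosophila coding data, decisive support for such an event can appear or disappear as species and other events are added. In that position I would vary both, include the whole clade, and leave conflicting verdicts unresolved.

Here I have twelve phased sequences per species, and I am measuring strong gene flow between known lineages with no other events to account for. I am neither relying on thin sampling nor guessing which branch received the genes. Three species are appropriate, so I'll do the ordinary analysis.

1. I'll check the alignments, remove suspected paralogues, and use short, widely spaced loci, because the model assumes no recombination within loci and independence between them.
2. I'll assign each haplotype to its species and enter the sequences as already phased.
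3. I'll fix the species tree, with the lake fish beside its sister, and add one introgression event from the river species into the lake fish.
4. I'll choose broad priors on a sensible scale for population sizes and root age, and a uniform prior for the introgression probability.
5. I'll make a short pilot run to check the settings, and then run at least two long chains from different seeds.
6. After discarding burn-in, I'll inspect the traces and effective sample sizes and make sure that the chains agree. If they don't, I'll run them for longer.
7. I'll report the posterior mean and 95% credible interval, with the model and priors stated, since the estimated size of an event is always conditional on its model.

Nothing here calls for days of whole-clade runs. I'll prepare the three-species control file and start the pilot.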